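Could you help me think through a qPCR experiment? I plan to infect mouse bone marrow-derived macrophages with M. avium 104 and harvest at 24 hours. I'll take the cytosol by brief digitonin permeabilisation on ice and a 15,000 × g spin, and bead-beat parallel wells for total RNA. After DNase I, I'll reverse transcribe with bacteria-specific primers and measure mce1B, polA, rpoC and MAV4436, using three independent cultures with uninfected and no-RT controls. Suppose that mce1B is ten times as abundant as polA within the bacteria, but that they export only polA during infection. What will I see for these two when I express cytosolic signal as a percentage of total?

Let's start with what digitonin fractionation was built for: mammalian cells, whose cholesterol-rich plasma membrane opens while the compartments we want to exclude stay sealed and can be spun away. We need to ask whether bacteria inside phagosomes behave that way.

The phagosomal membrane contains cholesterol, so it may open too. However, the barrier holding back unexported RNA is the mycobacterial envelope, which cold digitonin should leave intact. Opening phagosomes could add polA that had left the bacteria without reaching the cytosol. That limits what we can say about location, but it releases no mce1B from living bacteria.

Next, we rely on the bacteria pelleting. Waxy mycobacteria can do so imperfectly, but 15,000 × g should remove most, and stragglers yield little RNA without bead-beating. Those that do break, including any killed during infection, contribute both transcripts in roughly their internal proportions. Because we divide each transcript by its own total, the tenfold abundance cancels and both get a similar background percentage. To hide export, that background would have to rival the exported fraction of polA, which is unlikely unless export is very slight.

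We can put in illustrative numbers. With 1,000 copies of mce1B, 100 of polA, 0.1% leakage and 5% polA export, the cytosol contains one copy of mce1B and about five of polA. We read 0.1% and about 5%. Incomplete bead-beating would inflate both percentages by a similar factor and preserve their order.

So we should see a clearly higher cytosolic percentage for polA, with mce1B near background or undetectable. Its greater abundance may give it a measurable raw signal, but will not make it look exported after normalisation. The actual polA percentage depends on how much is exported and survives, and we should scale both fractions to the same number of cells before dividing.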